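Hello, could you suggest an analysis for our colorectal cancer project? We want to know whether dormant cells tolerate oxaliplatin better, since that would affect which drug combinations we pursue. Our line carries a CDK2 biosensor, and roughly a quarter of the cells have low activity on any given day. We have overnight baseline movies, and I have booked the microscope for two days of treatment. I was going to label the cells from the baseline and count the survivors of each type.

Comparing baseline groups is customary, but it can miss protection if oxaliplatin makes cycling cells quiescent and they survive under their old label. Keep recording CDK2 activity throughout treatment, daughters included. Compare survival among already quiescent, newly quiescent and continuously cycling lineages. Early deaths can flatter the switchers, so also classify living cells after most switching and compare survival from there. Test a p21 knockout against its parent in drug and vehicle, first confirming that it cannot enter quiescence. Evidence comes from nontransformed cells, so measure how often yours switch. If few do, two groups suffice.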